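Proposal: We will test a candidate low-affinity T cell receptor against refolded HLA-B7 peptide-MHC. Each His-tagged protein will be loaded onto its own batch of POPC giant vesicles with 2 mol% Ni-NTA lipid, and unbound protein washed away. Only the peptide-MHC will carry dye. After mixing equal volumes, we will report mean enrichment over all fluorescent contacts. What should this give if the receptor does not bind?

Review: Haze from free fluorescent protein would be the standard objection, but the wash answers it.

The weakness is that the average pools like-with-like encounters and the mixed encounters you care about. Even a protein with no reputation for self-association may cling to itself once it is concentrated and aligned on two membranes, probably because numerous marginal bonds then reinforce one another.

In your mixture, HLA-B7 vesicles will meet each other as well as receptor vesicles. You may therefore see convincing enrichment with a completely inactive receptor, and pursue a candidate that recognises nothing.

Refolded, dye-labeled class I peptide-MHC can by itself cause adhesion and accumulate between such vesicles. CD2, CD58 and several other proteins on the same anchor do not, so a clean result with one of them cannot stand in for your ligand. Please add HLA-B7 alone at the experimental loading, with CD58 alone and a CD2–CD58 mixture as negative and positive controls. Calculate background-subtracted contact intensity over the sum of the two free-membrane intensities, for which overlap gives 1, and average at least three preparations.

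Then mark the receptor vesicles with a distinct lipid dye, and report ligand–ligand and ligand–receptor contacts separately. A self-binding batch remains usable, provided that the claim rests on the mixed contacts and that these respond to a weaker peptide on the same MHC.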